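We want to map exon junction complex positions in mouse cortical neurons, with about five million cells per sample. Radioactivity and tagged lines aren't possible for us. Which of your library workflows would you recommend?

I'd use single-end eCLIP (seCLIP) against endogenous eIF4A3. It needs neither radioactivity nor tags, and its size-matched input helps separate binding from background. Five million neurons is below the usual twenty million cells, so pilot it before committing valuable samples.

Crosslink on ice at 254 nm, starting around 400 mJ/cm², and snap-freeze the pellets. Use about 5 to 10 µg of an antibody you have checked by IP in mouse neuronal lysate, and titrate RNase I to give fragments of roughly 30 to 100 nucleotides. Keep 2% for input, and cut the membrane from the protein's position, about 47 kDa, to 75 kDa above it. Use UMIs, choose PCR cycles by qPCR, and aim for 20 to 30 million reads each from three independent cultures, with IgG and no-UV controls in the pilot.

The main risk is low library complexity, because eIF4A3 grips the RNA backbone and crosslinks poorly. If the pilot needs much more than 18 cycles or gives mostly duplicates, pool cultures or try CASC3, bearing in mind that it marks only a subset of EJCs. Infrared CLIP is a good alternative if you have a suitable scanner and want to see the complexes while optimising.

If crosslinking remains limiting, switch to RIPiT-seq with antibodies against two endogenous subunits, or a single native IP with nuclease footprinting. These suit the very stable EJC, but report protected footprints rather than direct contacts. The tandem version is cleaner, although it usually needs more cells and a workable elution from the first antibody.

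Align with a splice-aware mapper and plot the signal relative to exon ends. A clear peak about 24 nucleotides upstream of junctions, absent from input, is your best evidence that the pilot worked. Collect matched RNA-seq so you can distinguish occupancy from expression, and consider a brief cycloheximide treatment applied equally to all samples if you want to retain EJCs that translation would remove.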